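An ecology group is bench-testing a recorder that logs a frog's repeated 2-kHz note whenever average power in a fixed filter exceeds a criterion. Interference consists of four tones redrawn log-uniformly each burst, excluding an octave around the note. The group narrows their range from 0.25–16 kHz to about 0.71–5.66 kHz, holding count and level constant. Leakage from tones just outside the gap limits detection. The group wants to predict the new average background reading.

**1. How do these readings arise?**

The recorder sums power passing through its filter, so average leakage follows the density of nearby tones.

**2. Should the group expect the roughly 20-dB loss that such narrowing can cause in listeners?**

No. That loss arises when a listener can no longer perceptually separate a target from sparse random neighbors. A fixed power detector has no such ability to lose.

**3. What should the group calculate?**

It should use 10 log10(old width/new width), in octaves excluding the gap. The background rises by 10 log10(5/2), or about 4 dB.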